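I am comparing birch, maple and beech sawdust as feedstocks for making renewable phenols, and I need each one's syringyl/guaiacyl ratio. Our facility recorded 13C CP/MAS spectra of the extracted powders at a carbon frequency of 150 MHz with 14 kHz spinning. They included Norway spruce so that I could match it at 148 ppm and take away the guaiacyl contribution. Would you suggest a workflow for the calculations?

The spruce reference is what catches my eye. Its guaiacyl lignin has a 153 ppm shoulder that your hardwoods' guaiacyl probably does not match. Subtracting it would strip out syringyl intensity, giving roughly half the ratio and making the feedstocks look too alike.

Fit the hardwood spectra directly. Use pseudo-Voigt components for syringyl at 153 ppm and guaiacyl at 148.5 and 146.5 ppm, together with overlapping neighbors. Tune them on one representative spectrum, holding positions within about 0.1 ppm and adjusting widths and shapes only slightly. Then let nothing except amplitudes change between samples. Divide the 153 ppm area by the sum of the two guaiacyl areas. Run the whole process about seven times, from 90% down to 10% Gaussian character, and quote the mean and standard deviation.

At your field and spinning speed, the two units may cross-polarize unequally, so verify their response or request multiCP. The approach rests largely on poplar and has had mixed success elsewhere. Check the residuals and compare each species with HSQC.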